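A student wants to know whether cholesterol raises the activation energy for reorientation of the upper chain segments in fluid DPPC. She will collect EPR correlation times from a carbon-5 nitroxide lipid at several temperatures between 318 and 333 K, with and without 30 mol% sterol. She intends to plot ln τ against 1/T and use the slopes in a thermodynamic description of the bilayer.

Question 1. Whose activation energy will those slopes give?

They give the probe's apparent value, and its times need not track the lipid's. In fluid DPPC simulations, cholesterol slows the nitroxide about twofold, whereas carbon 5 becomes strongly ordered at nearly the same effective time. Findings differ between labs, so she must check her own system.

Question 2. How can she obtain host times?

She should simulate both labelled compositions at every temperature, with independent repeats. Her unit axes u are the cross products of the host's two carbon-5 C–H bonds and of the probe's two N–C bonds. Once ⟨P2(u(0)·u(t))⟩ reaches a plateau, she fits it to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Only the time, wτ1 + (1 − w)τ2, enters the plot. The order S is reported separately.

Question 3. Which slopes belong in her description?

A constant factor shifts only the intercept, so she should see whether the probe-to-host ratio varies with temperature in each composition. If it is steady within small errors, the EPR slopes will serve. Otherwise she should use the host's slopes, identified as simulated.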